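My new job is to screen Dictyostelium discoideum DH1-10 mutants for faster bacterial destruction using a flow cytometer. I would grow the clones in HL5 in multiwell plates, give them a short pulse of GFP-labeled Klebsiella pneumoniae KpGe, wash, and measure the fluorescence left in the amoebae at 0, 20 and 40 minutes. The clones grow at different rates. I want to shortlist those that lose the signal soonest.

My sampling times only work if the parent still has signal to lose. By microscopy, KpGe inside DH1-10 grown to 2–5 × 10⁶ cells/mL goes dark with a half-life of about 15 minutes. Sparse cultures are expected to take just a few. I can't assume those numbers for plate cultures read by cytometry, but the arithmetic shows the risk. With exponential decay, a 15-minute half-life leaves about 40% at 20 minutes, while a three-minute one leaves about 1%, which no mutant could visibly beat. And if density drives that difference, slow growers could fill my shortlist.

So I'll first run the parent at about 7 × 10⁵ and 3 × 10⁶/mL, with equal cell numbers, one bacterial suspension and samples every few minutes. I'll use the starting signal as a guide to uptake and repeat the run once.

If sparse cells are slow enough, they stay. If only dense cells are slow and they load well, I'll grow everything dense. Failing that, I'll try sparse cells with a shorter pulse and earlier samples. Then I'll adjust each clone's seeding, count at harvest, and rank only clones whose density matches the parent's.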